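Anything introduced into a living cell to observe a process may also alter that process, in controls as much as in treated samples. The stain SiR-actin, used to outline cells, can make HeLa cells bulge, probably by stabilising their internal filaments. They may still divide on schedule, so shapes produced by the stain can pass as natural.

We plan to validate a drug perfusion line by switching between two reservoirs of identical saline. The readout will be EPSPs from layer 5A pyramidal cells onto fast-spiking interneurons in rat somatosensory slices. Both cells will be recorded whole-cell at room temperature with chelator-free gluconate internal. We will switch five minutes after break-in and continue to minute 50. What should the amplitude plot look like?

The internal solution, like the stain, enters cells that go on looking healthy, so even this blank experiment contains a treatment. The analogy gives no direction, but this connection is known to strengthen. Expect EPSPs to nearly double over 20–30 minutes, with fewer failures and a lower paired-pulse ratio. A clean line could be blamed for contamination.

Dialysis of the presynaptic cell appears to raise release probability even without chelator. To confirm the source, replace one partner at a time: only a new pyramidal cell should restart the climb. Layer 2/3 pairs cannot serve as the reference, because they stay stable. For the perfusion test, wait 30 minutes after pyramidal break-in, collect 50–100 flat sweeps, and only then switch reservoirs.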